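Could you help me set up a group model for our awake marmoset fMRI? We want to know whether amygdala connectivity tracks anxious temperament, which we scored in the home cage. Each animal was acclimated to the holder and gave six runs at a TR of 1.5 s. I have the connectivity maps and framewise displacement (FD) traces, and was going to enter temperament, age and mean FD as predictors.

Replace mean FD with component scores describing the whole trace. An anxious animal might freeze and then jerk, while a calm one shifts gently throughout, and their means could match.

For every run, calculate the mean, median, standard deviation, skewness, log maximum, gamma shape and log scale, and wfbmesti's three Hurst indices. Then apply a maximal overlap wavelet transform. At your TR, you need the fraction of variance in levels 3–5 and the log ratio of variance in levels 1–2 to level 6. Average these twelve features per animal, standardize them, and enter their first five principal components as covariates.

That number rests on preliminary human evidence, so check it. Remove the components from connectivity by regression, and use permutation-tested partial least squares to ask whether the features predict what remains. Keep adding components while they do.

Also correlate temperament with each feature and component, compare loadings across split halves, and publish your original model alongside this one. Adjustment may absorb real temperament variance, and it cannot exclude breathing or global signal differences.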